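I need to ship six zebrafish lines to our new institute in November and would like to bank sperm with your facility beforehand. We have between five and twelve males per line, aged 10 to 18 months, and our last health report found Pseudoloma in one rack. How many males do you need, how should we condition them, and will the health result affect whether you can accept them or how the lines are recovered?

Five to twelve males is usually workable, and Pseudoloma generally means extra precautions, though acceptance needs confirming against your health report.

1. Send the report now, identifying lines from the affected rack, and ask your new institute for its import requirements.
2. Allow all available healthy, confirmed carriers, ideally eight to ten per line. Prioritize small or older stocks, and breed backups now.
3. Check fertility, then separate males from females and feed generously, including live food, for three to four weeks.
4. Freeze by September, leaving time for a test thaw and fertilization before giving up any adults.

Pseudoloma can survive freezing, and embryo bleaching isn't reliable against it. Plan on PCR testing donors, recovering by IVF with clean eggs in quarantine, and screening offspring before they enter the main system.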